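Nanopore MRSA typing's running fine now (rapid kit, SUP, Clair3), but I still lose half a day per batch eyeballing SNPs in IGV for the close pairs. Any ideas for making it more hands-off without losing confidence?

I'd script the checks you make by eye and review only the exceptions. Pool candidate sites from Clair3 and BCFtools, since Clair3's --haploid_precise can silently drop real SNPs it mislabels as heterozygous. For each close pair, pull allele counts at those sites from both BAMs with bcftools mpileup. As a starting point, accept a difference when each isolate has at least 20× depth and 80% support for its own allele, with five supporting reads and a clear majority per strand. Treat failures as missing, never as reference.

Mask mobile elements and repeats with ambiguous mapping or abnormal depth, and flag clustered SNPs, homopolymers and recurrent strand-biased sites. Put the flagged calls into igv-reports for a single clickable page, and open it only when they could move a pair across your cluster threshold. Cross-check pairs that remain borderline using polished assemblies.

Before switching, run a few batches you've already reviewed and tune the cutoffs against your decisions. Repeat that check whenever the basecalling model changes.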